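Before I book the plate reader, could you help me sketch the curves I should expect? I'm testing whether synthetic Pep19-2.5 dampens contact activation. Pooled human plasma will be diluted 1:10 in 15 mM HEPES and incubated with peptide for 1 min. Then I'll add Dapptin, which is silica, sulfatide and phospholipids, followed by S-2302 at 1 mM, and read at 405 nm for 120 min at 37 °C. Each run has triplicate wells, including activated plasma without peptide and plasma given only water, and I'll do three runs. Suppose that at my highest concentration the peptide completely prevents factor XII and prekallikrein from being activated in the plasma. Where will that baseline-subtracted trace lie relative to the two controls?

Colour in this assay comes from p-nitroaniline released from S-2302, mainly by plasma kallikrein with a contribution from factor XIIa. Dapptin provides the surface that starts their reciprocal activation. Activated plasma without peptide should therefore rise quickly and then bend towards a plateau as substrate is consumed or the enzymes are inhibited. Plasma given only water should stay low, perhaps drifting upwards through slight spontaneous activation.

One possible complication is substrate cleavage by the reagents themselves, which would persist despite complete inhibition of plasma activation. That would require an active protease in appreciable quantity. Silica, sulfatide and phospholipids are not enzymes, and the peptide is synthetic, so there is no credible source. Spontaneous hydrolysis of S-2302 is slow near neutral pH and would be shared by the water control.

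Another is light scattering, since silica and lipid particles add apparent absorbance at 405 nm and a cationic peptide could aggregate them. A constant offset disappears when each well's starting reading is subtracted. Continuing aggregation or settling could cause some drift, but it is likely to be small beside the signal from 1 mM substrate, whose cleavage can yield well over one absorbance unit. A substrate-free well would identify it if the trace looked odd.

The highest-concentration trace should therefore be nearly flat and close to zero, lying on or very near the water control and far below activated plasma throughout the main rise and plateau. If the water control creeps upwards late in the 120 minutes through contact activation on the plate, the peptide trace may sit slightly beneath it, because that activation would also be blocked. Partially inhibitory concentrations should fall between the controls, with longer lags or shallower slopes.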